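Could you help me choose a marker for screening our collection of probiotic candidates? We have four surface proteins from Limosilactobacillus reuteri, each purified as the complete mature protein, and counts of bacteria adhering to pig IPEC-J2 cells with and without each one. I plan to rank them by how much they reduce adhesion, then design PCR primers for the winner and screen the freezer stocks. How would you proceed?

Hold off on primers, because your best adhesin could rank last. A complete protein can latch onto bacteria as well as pig cells, linking them so effectively that adhesion climbs tenfold or more.

First, check all four for binding to each partner by cytometry. For any that binds both, make a truncated version, and confirm that it keeps IPEC-J2 binding and loses bacterial binding. Repeat the assay with each truncation next to its parent and an irrelevant protein. Choose your marker using inhibition at saturation, counting only constructs that leave bacteria unbound.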